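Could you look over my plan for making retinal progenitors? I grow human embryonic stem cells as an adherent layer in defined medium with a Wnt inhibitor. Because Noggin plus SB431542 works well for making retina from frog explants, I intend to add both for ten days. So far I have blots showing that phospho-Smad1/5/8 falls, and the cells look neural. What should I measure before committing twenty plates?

First test whether SB431542 helps. Blocking BMP and Activin/Nodal together promotes retina in frog caps, but can repress eye-field genes in adherent human cells, even ones that look neural.

Keeping Noggin constant, compare no SB431542, four days of it, and continuous exposure. Even the short pulse may hurt. Blot phospho-Smad2 alongside phospho-Smad1/5/8, including a control without either inhibitor, because Noggin may lower both. Choose by eye-field transcripts, such as RAX and SIX6, and later retina formation. The human evidence is narrow and labs disagree, so let your own line decide.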